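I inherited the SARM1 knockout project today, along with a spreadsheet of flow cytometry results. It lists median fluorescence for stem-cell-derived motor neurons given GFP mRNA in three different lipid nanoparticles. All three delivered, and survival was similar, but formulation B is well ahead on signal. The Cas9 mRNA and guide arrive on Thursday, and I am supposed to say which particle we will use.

Nanoparticle rankings depend on the cargo, even in identical cells. B handles one short transcript well, but I need a long Cas9 message and a small guide active together, and that can overturn a severalfold lead. Nobody can tell me from this spreadsheet whether it will. I'll therefore load all three with our editing RNAs, treat triplicate wells at two matched doses, and sequence after about two weeks. Mean indel fraction and viability will decide, and I'll confirm the choice with new particles on another differentiation.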